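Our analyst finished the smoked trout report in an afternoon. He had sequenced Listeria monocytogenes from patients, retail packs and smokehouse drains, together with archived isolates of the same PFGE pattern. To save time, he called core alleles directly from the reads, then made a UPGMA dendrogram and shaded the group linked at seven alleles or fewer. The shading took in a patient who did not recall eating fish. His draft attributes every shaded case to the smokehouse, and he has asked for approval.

I would return this draft, because the shading shows similarity without establishing membership. An isolate from another producer carrying the same lineage can lie closer to the trout isolates than some real cases do. Both the cutoff and UPGMA, which assumes that all branches change equally fast, can then include it.

Two changes are needed together. First, assemble the genomes and use assembly-based calls, alone or merged with the read-based ones as summary calls. Very few core loci may mark the outbreak, and read-based calls alone can misplace an outsider even with a better tree. Second, use neighbor joining, which accommodates unequal rates. Ignore missing loci pairwise and root on an isolate of the same sequence type with a different pattern.

Then ask whether this patient falls inside the clade of smokehouse isolates and linked cases, and whether known unrelated isolates fall outside. Neighbor joining has had little testing on such close calls, so approval must wait for whole-genome MLST or SNP confirmation, weighed with interviews and traceback.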